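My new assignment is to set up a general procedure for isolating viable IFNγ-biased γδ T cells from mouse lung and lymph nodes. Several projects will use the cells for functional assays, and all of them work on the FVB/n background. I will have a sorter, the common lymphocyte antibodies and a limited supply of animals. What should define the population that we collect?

I would ordinarily reach for NK1.1, but that habit belongs to C57BL/6J, where the stain is brightest on CD27⁺ cells with an IFNγ bias. FVB/n turns the relationship around, with more staining on CD27⁻ cells that tend toward IL-17. Writing NK1.1 into a shared procedure would probably hand every project the wrong subset.

I should remember the scope of that knowledge. It covers PK136 staining in these two tissues, in young adult females of one backcrossed colony. I expect it in our mice, but I need to look.

First I need enough material. At something like 5,000 sorted γδ T cells from a lung, most of them CD27⁻, a pilot means pooling. I will keep lung and node pools separate and obtain matching C57BL/6J tissue.

Next comes the panel. It needs a dead-cell stain, CD3 and TCRδ for the parent gate, PK136 for NK1.1, and LG.3A10 for CD27. I can use the BV510 conjugate of the latter at 1:200. Fluorescence-minus-one samples will set the cutoffs.

Then I need function and phenotype in the same cells. I will apply PMA, ionomycin and brefeldin A for three hours and stain for both markers along with IFNγ and IL-17A. An untreated aliquot will tell me about background and whether activation shifts either marker. Reversed-looking C57BL/6J cells would send me back to my staining and gates.

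I am fixing the rule in advance. Relative to the parent gate, marker-positive cells must make IFNγ more often and IL-17A less often, or the marker goes. That chooses a reagent without explaining the strain difference.

Users should be told that a CD27 sort has undetermined purity and recovery here and could miss some producers. Provided the pilot keeps CD27 and eliminates NK1.1, my first version will specify live CD3⁺ TCRδ⁺ CD27⁺ cells, with no NK1.1 restriction.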